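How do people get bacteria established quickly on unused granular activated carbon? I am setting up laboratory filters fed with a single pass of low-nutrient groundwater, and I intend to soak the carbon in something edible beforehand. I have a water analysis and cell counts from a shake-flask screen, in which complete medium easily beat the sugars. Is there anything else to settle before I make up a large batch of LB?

Yes, add up what the feed will deliver. Water that starves a flask can nourish a column, because its minerals are constantly replaced. For nitrogen and phosphorus separately, calculate concentration × flow × eight days ÷ dry carbon mass. If you approach 1.2 mg nitrogen and 0.26 mg phosphorus per gram, load 24 mg sucrose per gram. It adsorbs strongly and can yield several times as much biofilm as LB, peaking temporarily around day eight. If supply falls far short, increase the flow. Few waters have been examined, so check both substrates in small flowing columns.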